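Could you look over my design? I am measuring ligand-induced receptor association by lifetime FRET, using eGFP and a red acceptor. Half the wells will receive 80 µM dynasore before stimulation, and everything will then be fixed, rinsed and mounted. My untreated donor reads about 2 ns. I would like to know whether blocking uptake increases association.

Normally you would calculate E = 1 − τDA/τD against drug-treated donor-only cells, but that cannot reliably remove added light whose share varies between cells. Dynasore emits green and red and can persist into the mountant, giving apparent lifetimes near 0.7 ns that resemble strong FRET.

Start by fully processing empty, untransfected and donor-only wells with and without it. Drug-dependent haze in raw images, or faster donor-only decay, is reason to change blockers. Then verify any association using acceptor anisotropy under polarised donor excitation. It should fall along with lifetime.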